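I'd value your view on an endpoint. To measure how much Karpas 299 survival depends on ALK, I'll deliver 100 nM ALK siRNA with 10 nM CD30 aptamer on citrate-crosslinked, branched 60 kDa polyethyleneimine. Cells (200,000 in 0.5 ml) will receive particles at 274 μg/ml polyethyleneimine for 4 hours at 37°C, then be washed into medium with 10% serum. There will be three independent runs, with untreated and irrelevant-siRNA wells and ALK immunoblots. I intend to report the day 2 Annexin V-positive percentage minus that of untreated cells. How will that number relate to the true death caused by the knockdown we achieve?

Polyethyleneimine delivers RNA through its dense positive charge, which also damages plasma and mitochondrial membranes. Large branched forms typically become toxic at roughly tens of μg/ml, and you're using 274. Could the cargo mask that charge? You have roughly 6 mM polymer nitrogen against 5 μM RNA phosphate, over a thousandfold excess, so no. Citrate offsets some, but it binds reversibly and I wouldn't expect it to protect cells in medium. Four hours is ample for damage that washing won't reverse, and Annexin V will label both apoptotic and ruptured cells.

So your number will probably greatly overestimate death from ALK knockdown, because untreated cells never meet the carrier. I'd expect the irrelevant-siRNA wells to be mostly dead too. Subtracting those instead won't rescue this dose, since few cells would remain for knockdown to kill, and the immunoblot can't apportion the deaths.

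I'd titrate down to a few μg/ml or less, find a dose where irrelevant-siRNA particles leave viability near normal and ALK siRNA still lowers the protein, and report the difference between those two treatments.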